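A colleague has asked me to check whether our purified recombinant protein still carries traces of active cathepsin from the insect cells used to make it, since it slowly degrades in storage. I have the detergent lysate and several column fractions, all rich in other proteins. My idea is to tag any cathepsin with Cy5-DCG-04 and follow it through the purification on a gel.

I am seeking very little enzyme among a lot of protein, and the probe's stock form, an ethyl ester, could light up bystanders, perhaps even our product. I could end up chasing the wrong band through every fraction.

I will therefore strip off the ester first, with one hour in 10 mM NaOH and 10% DMSO, and label promptly with the acid in pH 5.5 buffer containing DTT. I will follow only bands that E-64 blocks. Cleaner labelling is not guaranteed in this material, so untreated probe gets neighbouring lanes as a check.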